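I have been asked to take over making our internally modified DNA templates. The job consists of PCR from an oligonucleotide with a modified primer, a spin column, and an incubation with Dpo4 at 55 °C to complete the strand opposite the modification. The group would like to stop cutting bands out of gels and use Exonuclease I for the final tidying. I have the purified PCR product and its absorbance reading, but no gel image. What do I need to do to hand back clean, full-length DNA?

My first thought is to pipette the nuclease into the finished reaction, since the buffer suits it. But that tube will still hold Dpo4 and dNTPs. Once I cool it to 37 °C, spare primers can anneal through matches too short to hold at 55 °C, and Dpo4 can extend them into dimers. Exonuclease I only attacks single strands, and I have no grounds to assume it gets there first. The dimers could then follow my template through the last column.

So the decision turns on whether primers remain. Absorbance cannot tell me, and the earlier column is no guarantee. This is my order of work.

1. I will run the PCR product on denaturing PAGE and stain with SYBR Gold.
2. If I see primers, or cannot run the gel, I will column-purify as soon as the 55 °C incubation ends, removing polymerases and dNTPs. This is the step that matters most, and a quick heating cannot replace it because Dpo4 is thermostable. I will add ThermoPol buffer to the eluate at 1X. Only if primers are undetectable will I digest in the original reaction.
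3. I will save an aliquot, add 0.5 µl of Thermolabile Exonuclease I per 100 µl of cooled sample, and allow 4 minutes at 37 °C.
4. I will keep the tube on ice while the block climbs to 80 °C, then heat it for 1 minute.
5. I will column-purify with two washes and elute in 10 mM Tris-HCl, pH 8.0.
6. I will compare the aliquot and product on native and denaturing gels. A new band between primer and template would suggest dimers and call for gel purification or a fresh preparation, since more nuclease is unlikely to help.

The evidence is qualitative, with no known safe primer level, so those gels are my real check. If we ever amplify from plasmid, I will need gel extraction again, because this nuclease leaves plasmid intact.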